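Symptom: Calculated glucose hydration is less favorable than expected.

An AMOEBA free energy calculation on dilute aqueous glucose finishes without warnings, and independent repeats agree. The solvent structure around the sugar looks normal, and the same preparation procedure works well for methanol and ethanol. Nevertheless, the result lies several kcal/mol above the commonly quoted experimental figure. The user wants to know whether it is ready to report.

Reporting it now risks understating hydration by about 4–6 kcal/mol against the usual reference. Routine scaling of hydroxyl oxygen quadrupoles suits small alcohols, but its weakening of hydrogen bonds accumulates in glucose.

Inspect the final and unscaled parameters side by side. Wherever a quadrupole was multiplied by 0.7 or 0.6, restore all its components to 100% and repeat the calculation. Because the reference is uncertain, also confirm roughly 11 sugar–water hydrogen bonds (within 3.5 Å, above 145°). Reserve this fix for solutions below about 0.5 mol/kg, as it worsens diffusion at high concentration.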